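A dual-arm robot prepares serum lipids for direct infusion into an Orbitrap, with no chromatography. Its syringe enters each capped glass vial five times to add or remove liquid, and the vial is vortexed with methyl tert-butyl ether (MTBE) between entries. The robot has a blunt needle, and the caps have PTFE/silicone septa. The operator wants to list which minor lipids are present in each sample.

**1. What would a hasty list get wrong?**

It could miss lipids suppressed by polysiloxanes. Repeated piercing fractures the PTFE facing, and swirling MTBE extracts the silicone behind it.

**2. Which closure should replace these septa?**

Use plain PTFE discs without backing, which can lower polysiloxane signals a hundredfold or more. They do not reseal, but they work if vials stay near 4°C and are processed promptly.

**3. What else must change?**

Fit a conical side-port needle, because blunt tips can punch out fragments that clog the syringe.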